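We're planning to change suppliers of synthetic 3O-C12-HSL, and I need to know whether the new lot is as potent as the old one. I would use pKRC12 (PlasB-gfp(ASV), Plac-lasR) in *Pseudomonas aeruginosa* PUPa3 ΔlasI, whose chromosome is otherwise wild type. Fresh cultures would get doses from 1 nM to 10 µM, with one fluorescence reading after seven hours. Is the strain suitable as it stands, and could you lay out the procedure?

The strain is suitable. Trouble with this plasmid arises when its Plac-lasR cassette is the only source of receptor: PUPa3 lacking chromosomal lasR gives no detectable response with it. Other labs have had different outcomes, so anyone using a lasR mutant should check complementation. Your host still has its own lasR, which supplies the receptor whether or not the cassette works. You have no need to test or repair the cassette.

1. Dissolve each lot at 10 mM in DMSO on the same day. Prepare half-log dilutions in DMSO down to 1 µM, giving nine stocks per lot.
2. Grow the reporter overnight in LB with plasmid selection. Dilute it into fresh medium and grow it to early exponential phase at 30 °C.
3. Dilute each stock 1:500 in LB, then mix 100 µL with 100 µL of culture. This gives 1 nM to 10 µM signal in 0.1% DMSO.
4. Place both lots on the same plate in triplicate, along with cell-free blanks and cells given 0.1% DMSO alone.
5. Incubate with shaking at 30 °C for seven hours, which allows for this reporter's slow rise. Read fluorescence and OD at the same settings for all wells.
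6. Subtract the blanks, normalize fluorescence to OD, and plot it against log concentration. Confirm that both curves flatten at the top, extending the doses if they don't.
7. Fit sigmoidal curves and divide the old lot's half-maximal concentration by the new lot's. If slopes and plateaus agree, this ratio is the new lot's relative potency, with values below one indicating weaker material.
8. Repeat on three days with independent cultures and dilutions, and calculate a confidence interval from the log ratios.

You won't be reusing induced cells, so no washout measurement is needed. Keep your strain, and accept the new lot if that interval lies within the tolerance you set beforehand.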